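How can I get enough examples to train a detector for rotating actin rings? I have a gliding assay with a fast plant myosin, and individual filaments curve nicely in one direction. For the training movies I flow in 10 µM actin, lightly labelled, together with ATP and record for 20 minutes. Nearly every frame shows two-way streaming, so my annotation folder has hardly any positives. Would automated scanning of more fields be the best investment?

Cut your surface density to about 15 filaments/µm² and wash before adding ATP. That should do much more for your training set than scanning. Filaments have to peel away from the streams created by perfusion to make rings, and heavy loading seems to keep those streams intact. Expect crowded chambers to produce few rings, often only after half an hour or so.

Start with roughly 2.4 µM filamentous actin plus tracer in buffer free of ATP and methylcellulose. Let it bind, rinse, and check that labelled count / (area × labelled fraction) is near the target. Add ATP and keep your 20-minute recording, with low illumination.

Annotate positives after minute ten, since early rings sometimes disappear. Require a fixed centre and rotation matching your single filaments, but tolerate a few running backwards. Your old streaming frames can serve as negatives.

The target hasn't been established across motors or filament lengths, so try a loading on each side. Go lower if streams survive a thorough rinse, and higher if filaments just circle separately.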